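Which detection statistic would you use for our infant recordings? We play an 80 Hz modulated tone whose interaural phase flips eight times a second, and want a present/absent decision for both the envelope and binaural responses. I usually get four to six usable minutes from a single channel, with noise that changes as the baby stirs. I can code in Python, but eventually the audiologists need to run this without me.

I'd use a spectral F test on a noise-weighted average, which handles stirring well and is easy to automate.

Cut one-second, stimulus-locked epochs, reject gross artifacts, and weight by inverse variance, estimated separately in a band around each response. Assemble 16-second sweeps, average and FFT. Divide target power by the mean of 12 bins on each side and compare with F(2,48), giving cutoffs of 3.2 for p = 0.05 or 5.1 for 0.01. Test 80 Hz for the envelope and 8 Hz for the binaural response. If pilots show substantial 16 Hz energy, Hotelling's T² on both harmonics' real and imaginary parts may do better.

Keep the 80 Hz modulation. It is the tenth harmonic of your flip rate, but binaural harmonics that may inflate a 40 Hz response should have faded by there. That's less certain in infants, so check 72 and 88 Hz in your pilots. If you see peaks, confirm the envelope response in a diotic run.

Test once at the end, because stopping at the first significant result inflates false positives. Check your actual rate on no-stimulus infant recordings, and use diotic phase flips to confirm that 8 Hz is binaural.

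Give the audiologists a one-button program with locked settings, a live noise meter and three outcomes: present, absent and inconclusive. Allow "absent" only when noise was low enough to reveal a typical infant response, and log sleep state, which can affect the binaural response.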